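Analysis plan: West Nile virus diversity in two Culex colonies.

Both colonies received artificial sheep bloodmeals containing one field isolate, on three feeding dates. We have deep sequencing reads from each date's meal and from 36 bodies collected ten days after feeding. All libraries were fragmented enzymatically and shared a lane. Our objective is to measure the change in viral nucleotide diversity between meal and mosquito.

The meals will be validated before serving as baselines. Blood may oxidize guanine, producing false G>U calls that can inflate one batch's diversity several-fold. Shared processing cannot equalize earlier damage, and read-quality filters can miss it.

1. We will call variants per sample at matched depth, retaining those below 1%.
2. For all twelve substitutions X>Y, we will count calls and divide Y bases at consensus X sites by total depth there. Genome orientation will keep G>U distinct from C>A.
3. The deciding comparison will set each meal's spectrum against the other meals and the bodies. Rare G>U calls scattered along the genome and enriched only in meals will suggest damage.
4. An affected meal will be replaced by an unaffected same-stock meal or sequenced stock. Failing that, G>U calls in the affected frequency range will be excluded from meals and bodies alike and flagged as uncertain.
5. We will report mean per-site diversity, 1 − Σp² for allele frequencies p, with and without G>U.

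Evidence for this artifact is limited, so comparable spectra will mean no correction.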